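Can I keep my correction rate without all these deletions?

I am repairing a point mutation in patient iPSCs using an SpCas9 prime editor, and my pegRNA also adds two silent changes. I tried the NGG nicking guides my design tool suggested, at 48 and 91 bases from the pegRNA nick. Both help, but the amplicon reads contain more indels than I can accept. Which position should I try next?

Reads like these arise when both guides nick the same unedited molecule at once. Moving the nick leaves that possible, whereas a guide matching only the repaired allele (PE3b) mostly cuts afterward. Rerun the opposite-strand search on your repaired sequence, silent changes included, allowing NAG as well as NGG. SpCas9 uses NAG weakly, but sometimes well enough. Start with guides that have changed bases near the PAM, however close the nicks are. NAG guides are little tested and some may do nothing, so confirm both low indels and a gain over pegRNA-only wells.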